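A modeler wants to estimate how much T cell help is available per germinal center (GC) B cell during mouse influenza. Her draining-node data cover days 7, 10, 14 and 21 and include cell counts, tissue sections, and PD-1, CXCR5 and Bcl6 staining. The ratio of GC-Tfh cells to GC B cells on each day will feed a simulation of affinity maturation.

The numerator depends on which cells qualify, so start with how their signal arises. Write Bcl6 mean fluorescence as M = b + kx, where b is the naive signal, k is the detection gain and x is Bcl6 above the naive level.

Priming raises x to an intermediate value, p. Further differentiation, which requires B cells, raises it to a much larger value, g. Intermediate PD-1+ CXCR5+ cells therefore read b + kp. The PD-1^hi CXCR5^hi gate also reads about b + kp before GCs form, but approaches b + kg as they mature. A positivity cutoff below both readings cannot separate them.

With gates held constant, subtraction removes b and division removes k:

R = (M_high − M_naive) / (M_intermediate − M_naive).

Thus R moves from about 1 toward g/p. Retain the raw means, since p can also change.

Enter high-gate counts as GC-Tfh only when R clearly exceeds 1 and both B cell counts and sections demonstrate GCs. Otherwise, day 7 divides many primed cells by almost no GC B cells, creating a false surplus of help. Leave the ratio undefined before GCs exist.

Support for this pattern is mixed across labs, so plot R against GC B cell numbers before fitting.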